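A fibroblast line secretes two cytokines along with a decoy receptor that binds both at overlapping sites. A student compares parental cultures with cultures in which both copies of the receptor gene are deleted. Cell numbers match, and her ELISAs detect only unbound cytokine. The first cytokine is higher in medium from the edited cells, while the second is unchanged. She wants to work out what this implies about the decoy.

Let B be the pool normally bound and f the fraction of that binding eliminated. Ignoring turnover, free cytokine rises by about f × B.

With a neutralizing antibody, f can be large for one ligand and near zero for another, so each needs testing on preformed complexes. Here the gene is deleted, leaving no receptor to hold either cytokine. Thus f = 1 for both, and the rise approximates B.

She can compare the cultures directly. Sequestration of the first cytokine is supported. The second has a small pool or, allowing for turnover, is cleared quickly.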